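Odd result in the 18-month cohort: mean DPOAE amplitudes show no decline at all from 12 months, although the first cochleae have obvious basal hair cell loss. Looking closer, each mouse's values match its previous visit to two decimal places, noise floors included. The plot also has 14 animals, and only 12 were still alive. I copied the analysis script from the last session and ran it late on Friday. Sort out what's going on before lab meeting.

I've almost certainly replotted the 12-month data. Real recordings never repeat to two decimal places, least of all the noise floors, and two of those 14 mice weren't alive to be tested. The copied script probably still points to the old folder or session date.

First I'll print the files it loads and open one raw 18-month recording, checking its acquisition date and values. If the raw values differ from the plot, I'll fix the path, then look for a cached table or leftover workspace variable if that doesn't do it. If they match, old exports probably landed in the new folder, and I'll re-export from the rig computer. Before rerunning, I need to back up both sessions and check that Friday's run didn't overwrite the 12-month outputs.

Then I'll rerun in a clean session, with checks that the dates are right and the IDs match the 12 survivors. The comparison should pair those 12 with their own earlier values. Basal loss should show at the highest frequencies, so I'll plot each frequency separately, remembering that the damage could lie above the range I tested.

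For lab meeting I'll bring the corrected plot, or just the histology with DPOAEs marked as pending. If the recordings were never saved, I'll retest the remaining mice before any more cochleae are collected.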